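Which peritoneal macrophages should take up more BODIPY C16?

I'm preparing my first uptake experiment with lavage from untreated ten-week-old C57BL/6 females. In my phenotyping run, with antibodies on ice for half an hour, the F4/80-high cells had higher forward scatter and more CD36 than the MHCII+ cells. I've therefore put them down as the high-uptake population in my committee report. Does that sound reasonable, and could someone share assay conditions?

**Accepted answer:** Expect the opposite. The small MHCII+CD206+ cells take up more despite their weaker CD36 staining, so add CD206 to your gate. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, meaning your iced sample can understate what is available during uptake. Trafficking is the suspected explanation.

Better predictors are their higher intracellular CPT1A and SDHA and their higher Cd36 and Pparg transcripts. Size misleads here too.

For the assay, put one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Allow 20 minutes at 37 °C, wash twice with cold BSA buffer, add viability and surface stains, and run straight away. Measure the gap within each mouse. The small cells should also show more TMRM with similar MitoTracker.

Alongside, stain CD36 on one tube kept cold and another warmed for 20 minutes. Calculate (warm − background)/(cold − background) and look for values above one. Do it per subset, or the residents will swamp the shift. You would still need blockade or knockout cells to credit CD36 for the uptake.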